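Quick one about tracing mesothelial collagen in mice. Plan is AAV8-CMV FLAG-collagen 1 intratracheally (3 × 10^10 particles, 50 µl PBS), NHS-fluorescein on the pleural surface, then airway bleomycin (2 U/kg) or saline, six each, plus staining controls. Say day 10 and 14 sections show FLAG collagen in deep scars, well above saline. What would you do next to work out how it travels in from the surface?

Before tracing a route, consider where the FLAG collagen is made. Intratracheal AAV8 reaches airway and alveolar cells first, while the mesothelium lies beyond the epithelium and pleural connective tissue. CMV does not restrict expression to mesothelium, so interior cells are likely to be the main source. Even modest secretion next to a scar could explain your signal.

The saline comparison doesn't resolve this, because bleomycin can increase local collagen deposition and retention without any transport. Staining controls only confirm that the signal is FLAG. Fluorescein independently marks surface protein, but overlap could simply mean that surface material and locally made FLAG collagen ended up in the same scar.

I would read the result as probable local production and hold off on transport experiments. First map vector RNA by in situ hybridisation with epithelial, fibroblast and mesothelial markers, both before and after injury. Then repeat with intrapleural delivery, ideally using a Cre-dependent construct in an inducible mesothelial driver line, and confirm that expression is confined to the surface before bleomycin. If deep FLAG still appears without nearby expressing cells, an early time course with a cell lineage reporter can distinguish matrix movement from mesothelial cells migrating inward.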